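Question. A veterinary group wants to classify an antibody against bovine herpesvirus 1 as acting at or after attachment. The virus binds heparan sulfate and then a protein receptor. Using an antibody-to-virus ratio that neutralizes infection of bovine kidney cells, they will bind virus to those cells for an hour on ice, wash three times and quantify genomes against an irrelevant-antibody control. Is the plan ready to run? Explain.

Model answer. The obvious worry is too little antibody, but the assay uses a ratio that neutralizes.

The real weakness is that evidence of a first step will be taken as evidence of the completed process. Such evidence overstates success whenever a further requirement can fail independently. A bacterial gene, for example, can keep its reading frame when a repeat lengthens, yet for unknown reasons yield no detectable enzyme activity.

Here, genomes on chilled cells may show only that tethering survives. An antibody that prevents firm receptor binding could leave that count normal, so the group would underestimate its effect on attachment and assign everything to later steps.

Unchanged binding on ice is therefore insufficient. In cytomegalovirus, an inhibitor without effect in the cold can halve particles per cell at 37°C. The evidence is thin, and whether the bovine virus behaves similarly must be checked. The group should add a warm arm, starting with 20 minutes of exposure at 37°C and 100 further minutes in medium containing the same antibody. They should count surface and internal particles together, and use separate capsid and envelope labels to score penetration, which genome counts cannot do. A lower warm total would suggest impaired stable attachment. A purely later block is supported only if both totals are normal and the fraction of envelope-free capsids drops.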